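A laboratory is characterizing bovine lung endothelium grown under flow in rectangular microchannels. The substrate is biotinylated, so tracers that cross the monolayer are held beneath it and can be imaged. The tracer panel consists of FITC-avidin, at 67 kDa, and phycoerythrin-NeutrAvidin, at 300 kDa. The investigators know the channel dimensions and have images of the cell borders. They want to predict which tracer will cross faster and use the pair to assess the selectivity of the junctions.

Rank these tracers by size, and expect avidin to have the higher permeability. Such a ranking fails when probes take different routes, as happens with polymer-coated streptavidin quantum dots, which appear to cross cell bodies and can outpace much smaller proteins. Here both probes are proteins that pass through junctions. They meet the same sieve, so the ordinary comparison is the right one.

The measurement proceeds as follows.

1. Use channels without cells to show that fluorescence rises linearly with concentration and that the coating can hold far more tracer than a run delivers. A saturated coating would flatten the accumulation curve and make the barrier seem tighter.
2. Perfuse the monolayer with about 0.1 µM tracer in 1% albumin, and record the luminal intensity, I₀. Each tracer needs its own value because the labels differ greatly in brightness.
3. At two-minute intervals for about twenty minutes, briefly wash out free tracer and image the bound signal, I.
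4. Fit a line to I against time and calculate P = (dI/dt)(V/A)/I₀. For a channel of width a and height b, V/A = ab/[2(a+b)]. Both intensities must represent amounts of tracer in the same segment. Centimeters and seconds give P in cm/s.
5. Once the baseline series is complete, apply 10 nM platelet-activating factor, since resting deposits are faint. Overlay the resulting pattern on cell borders and nuclei. Expect avidin along the junctions and the larger protein mainly where three cells meet.

Now divide the baseline permeability of avidin by that of the larger protein. A ratio of roughly three is a reasonable starting expectation, although it comes from one cell type and should be established afresh in replicate channels. Free diffusion alone favors the smaller protein somewhat, so sieving is indicated by a ratio above that of their diffusion coefficients. If both permeabilities rise and their ratio falls toward that value, read the change in the usual way, as junctions becoming leakier and less selective.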